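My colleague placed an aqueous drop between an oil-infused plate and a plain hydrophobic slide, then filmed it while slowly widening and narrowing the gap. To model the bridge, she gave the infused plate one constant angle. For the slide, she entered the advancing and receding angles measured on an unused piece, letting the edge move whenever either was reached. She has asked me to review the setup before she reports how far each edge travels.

Her model could show the slide's edge moving at fixed angles when it really stays almost still. Oil can travel over the drop and collect on the slide as a pinning ridge, roughly doubling the angle range and removing both plateaus. The infused end then supplies nearly all the movement. Calling the oiled slide slippery would also miss this. She should measure radius and angle against gap at both ends, verify oil arrival with dye, and replace the unused piece's limits with the angle loop she actually observes.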